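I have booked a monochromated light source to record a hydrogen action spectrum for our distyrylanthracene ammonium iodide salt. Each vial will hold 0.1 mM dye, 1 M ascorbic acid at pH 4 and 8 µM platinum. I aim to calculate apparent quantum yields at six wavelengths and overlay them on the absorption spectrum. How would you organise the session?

First make the active material. Your mixture leaves the dye dissolved, however concentrated the donor seems, and will give no measurable hydrogen to plot. Aggregate it by quickly mixing in 1 M NaI at 25 µL per mL of final volume. Avoid annealing, which leaves roughly a tenth of the activity. Even unannealed aggregates have an apparent quantum yield far under 1%, so allow long exposures. Confirm the brighter emission, purge with nitrogen, and use identically salted samples for all six wavelengths and for the absorption spectrum.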